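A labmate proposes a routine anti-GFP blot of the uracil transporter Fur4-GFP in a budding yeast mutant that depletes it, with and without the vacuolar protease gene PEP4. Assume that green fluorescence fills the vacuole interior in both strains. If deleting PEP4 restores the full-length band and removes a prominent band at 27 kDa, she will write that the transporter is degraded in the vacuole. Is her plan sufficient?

Yes, it is. Recovery after protease deletion misleads when it is the only thing connecting a protein to the vacuole. That is the difficulty with the overexpressed adaptor Aly2-GFP in budding yeast lacking the phosphatase Sit4. Deleting PEP4 raises it strongly, but the added protein lies in the cytoplasm, and vacuoles gather no GFP.

Here the fluorescence is inside the vacuole, so delivery is already shown. That is also the normal destination of a membrane transporter removed from the cell surface by endocytosis.

Her blot supplies the rest of the argument. Vacuolar proteases digest the transporter but leave the tightly folded GFP, which runs near 27 kDa. Without Pep4, the fusion still arrives but remains whole. This explains why both strains have green vacuoles while only one yields the small fragment. The recovered full-length band then has a straightforward meaning, because the protein is in the compartment whose protease she removed.

She should run the blot as proposed and, if the bands fall that way, report vacuolar degradation of Fur4-GFP.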